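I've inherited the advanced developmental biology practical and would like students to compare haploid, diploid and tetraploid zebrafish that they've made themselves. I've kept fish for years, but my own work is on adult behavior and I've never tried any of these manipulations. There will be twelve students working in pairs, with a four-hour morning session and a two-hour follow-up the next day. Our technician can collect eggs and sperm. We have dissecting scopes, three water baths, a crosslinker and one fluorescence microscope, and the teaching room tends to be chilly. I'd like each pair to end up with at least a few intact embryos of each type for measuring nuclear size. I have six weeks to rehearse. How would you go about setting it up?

I'd have students split IVF eggs three ways: normal sperm for diploids, UV-treated sperm for haploids, and normal sperm plus heat shock for tetraploids. Tetraploids will be limiting, so allow each pair about 30, 40 and 100 eggs respectively, and prepare around 20 females.

Have the technician keep sperm in ice-cold Hanks' and irradiate a thin, uncovered layer at 254 nm. Spend weeks one and two on IVF and dose, trying perhaps 10, 30, 60 and 120 mJ/cm². With golden mothers and wild-type fathers, choose the lowest dose giving only pale, stubby haploids at 48 hours.

In weeks three and four, test two minutes at 42 °C, starting every two minutes from 12 to 24 minutes after adding water. Default to 18, since heat tends to be tolerated best in the brief gap between pronuclear fusion and the first mitosis. That gap can shift, and many embryos that double their genome still fail overnight, so choose by healthy tetraploids next day per egg treated, confirmed on spreads (100 chromosomes). Use week five for a full rehearsal and week six for fixing backups.

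Run two baths at 28 °C for holding and recovery, and one hot. The chilly room is your main hazard because cooling shifts the shock window, so prewarm all medium and keep dishes warm between looks. Mesh baskets make transfers quick.

On the day, stagger pairs five to ten minutes apart, each with its own timer, starting soon after the fish's lights come on. Students should watch from 35 to 90 minutes and separate shocked embryos that fall exactly one cleavage behind, pausing at either one or two cells, and discard any that cleave irregularly. Incubate overnight at 28 °C.

Next morning, have the technician dechorionate some of each group and fix them for two hours in 4% paraformaldehyde before class. Students permeabilize, stain with 1 µg/ml DAPI for 15 minutes and mount tails flat, examining live siblings while they wait. Allow ten microscope minutes per pair, then measure about 30 fin-fold nuclei per embryo in Fiji, comparing embryo means.

Pool embryos if a pair comes up short, and keep prestained slides and images ready in case the eggs fail.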